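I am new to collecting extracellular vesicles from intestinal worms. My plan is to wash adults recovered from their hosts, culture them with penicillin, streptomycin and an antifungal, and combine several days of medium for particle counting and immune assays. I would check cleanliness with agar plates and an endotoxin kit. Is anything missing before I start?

Vesicle preparations from gut worms can contain mycoplasma, which withstands washing and your drugs, then purifies alongside the vesicles. It generally fails to grow on routine agar and has no endotoxin, so it could alter counts and immune responses while passing both checks.

Supplement your mixture with ciprofloxacin, using 10 µg/mL during washing and 5 µg/mL in culture, including every daily change. Combine only harvests that individually pass a dedicated mycoplasma assay and plating. Evidence is limited to Ascaris suum, so for another species, first compare contamination, motility and vesicle activity with and without ciprofloxacin.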